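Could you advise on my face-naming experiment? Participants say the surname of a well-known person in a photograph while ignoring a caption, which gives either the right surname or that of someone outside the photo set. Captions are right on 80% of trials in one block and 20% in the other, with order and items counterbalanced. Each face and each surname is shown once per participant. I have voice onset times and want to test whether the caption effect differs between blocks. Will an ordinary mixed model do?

Yes, it will. Extra history coding is needed when captions recur, because a caption can retrieve the response from its last appearance, and uneven response matches can imitate a change in control. Your surnames appear once, so there is no earlier trial to retrieve.

Fit correct naming times with `cong * block_type`, the usual previous-trial congruency terms, and participant and face random effects. Report the interaction and its confidence interval. Should you ever reuse captions, test a response-match predictor yourself, since results on its importance are inconsistent across labs.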